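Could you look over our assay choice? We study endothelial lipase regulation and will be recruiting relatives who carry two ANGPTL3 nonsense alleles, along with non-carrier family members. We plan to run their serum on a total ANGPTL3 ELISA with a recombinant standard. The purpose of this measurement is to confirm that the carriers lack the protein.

Your ELISA is the right choice. Total readings mislead when they are taken as the amount able to inhibit endothelial lipase, because healthy serum is rich in monomer that probably lacks that activity. You are confirming deficiency, so you want to count whatever protein remains, in any form. A trimer-only assay could overlook residual monomer. Run carriers and non-carriers on the same plate, include blanks and a low standard, and report undetectable samples as below the detection limit. Go ahead with the total assay.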